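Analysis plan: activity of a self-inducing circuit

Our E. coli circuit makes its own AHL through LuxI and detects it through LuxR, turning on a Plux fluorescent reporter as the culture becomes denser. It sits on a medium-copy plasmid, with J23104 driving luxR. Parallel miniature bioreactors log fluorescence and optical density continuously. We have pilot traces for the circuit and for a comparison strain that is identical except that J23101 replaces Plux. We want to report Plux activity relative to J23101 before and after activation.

The existing comparison strain cannot supply the denominator. It contains LuxR and accumulates AHL, and together these can repress J23101. Losing a fraction r of reference activity inflates the ratio by 1/(1 − r), potentially severalfold at high AHL levels. Because AHL builds up during a run, this error could pass for stronger activation.

1. We will build a J23101 reference without luxR, since AHL cannot be withheld from cells that make it. It will retain the circuit's backbone, reporter, ribosome binding site and promoter–reporter junction.

2. We will grow it alongside the circuit in a separate vessel, using the same medium, temperature and aeration.

3. We will measure the LuxR cassette's burden separately, comparing J23101 strains with and without it, both lacking luxI and AHL. On a medium-copy plasmid, the cassette can cost about half the output without slowing growth.

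4. We will subtract backgrounds from fluorescence F and optical density OD and calculate S = (dF/dt)/OD. Circuit values will be averaged in windows before and after activation, both within exponential growth.

5. We will calculate Relative Promoter Units as S(circuit in each window)/S(reference without LuxR), using one exponential-phase reference average throughout.

6. As a diagnostic, we will grow the two strains from step 3 with and without AHL at the concentration the circuit reaches. In the LuxR strain, r = 1 − S(with AHL)/S(without AHL). A decline that requires both components while a matching PlacIQ control holds steady indicates specific repression. If both promoters decline, we will suspect a global effect. Normal growth will not count as reassurance.

7. We will repeat that diagnostic for J23104, which is also susceptible and controls our LuxR supply.

8. We will report the reference's LuxR and AHL status, the burden and r. The repression has been documented only under narrow conditions and its mechanism is unknown, so we will rely on our own measurement of its size.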